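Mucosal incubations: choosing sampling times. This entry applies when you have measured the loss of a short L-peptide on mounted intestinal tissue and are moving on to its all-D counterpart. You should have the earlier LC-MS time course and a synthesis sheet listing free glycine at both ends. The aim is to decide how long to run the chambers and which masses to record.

1. Assume only twice the L form's half-life. Glycine is achiral, so these ends remain open to peptidases even beside D-residues.
2. Choose the duration using fraction remaining = 2^(−t/half-life). Three half-lives leave about 12%, so assuming stability badly overestimates late concentrations.
3. Record masses for trimming at each end and both ends, since a different fragment may now dominate.
4. Check the rate with several pilot samples within two predicted half-lives. The twofold factor rests on little evidence, and findings vary between labs.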